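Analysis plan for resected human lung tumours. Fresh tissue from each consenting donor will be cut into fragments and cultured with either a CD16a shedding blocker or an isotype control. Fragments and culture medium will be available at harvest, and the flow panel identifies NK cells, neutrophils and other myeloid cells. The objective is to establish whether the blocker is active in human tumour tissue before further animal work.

**Rationale.** Tumour NK staining will not decide the outcome. Surface CD16a depends on production and internalisation as well as cleavage, and explant NK cells may not respond consistently. In treated mice, tumour NK cells and macrophages can even lose CD16a while blood NK cells show protection. Explants have no circulation to sample, so they need other endpoints.

**Endpoints.** We will measure soluble CD16 in supernatants, reporting it as CD16a/b because neutrophils contribute CD16b. We will also measure surface staining on live non-neutrophil myeloid cells, gated without CD16. Both detection reagents will be checked for interference by the blocker.

**Analysis.** For each endpoint, we will calculate blocker / isotype within each donor and test the log ratios against zero. A soluble ratio below one together with a myeloid ratio above one will support blockade. Unchanged NK staining will not count as failure. Evidence for these endpoints is limited, so a pilot will precede any acceptance limits.

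**Follow-up.** Confirmation in mice will use blood NK cells, requiring a loss with cetuximab that the combination prevents.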